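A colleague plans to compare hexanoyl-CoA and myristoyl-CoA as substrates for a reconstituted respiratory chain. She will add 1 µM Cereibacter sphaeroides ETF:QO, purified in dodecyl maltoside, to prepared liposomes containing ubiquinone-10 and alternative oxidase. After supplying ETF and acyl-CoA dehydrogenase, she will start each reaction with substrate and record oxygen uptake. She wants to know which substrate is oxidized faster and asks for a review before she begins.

The plan is sound. Adding detergent-purified ETF:QO to ready-made vesicles causes trouble when they rely on bo3 oxidase and ATP synthase to produce ATP. In that system, doses of about 0.5 µM and higher reduce ATP synthesis while electron transfer continues, and ETF:QO has to be incorporated with the other two enzymes ahead of detergent removal.

Her chain ends in alternative oxidase. This enzyme passes electrons from ubiquinol to oxygen without pumping protons or needing a gradient, and her vesicles have no ATP synthesis to lose. Directly added ETF:QO associates with the membrane and reduces the quinone, which is everything her experiment asks of it. Oxygen uptake is also the appropriate readout, since her question concerns the rate of oxidation. Co-reconstitution would add work that this comparison does not need.

She should use one liposome batch, hold the enzyme concentrations constant and subtract the oxygen drift recorded before each substrate goes in. She can add ETF:QO directly at 1 µM, as intended, and compare the initial rates.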